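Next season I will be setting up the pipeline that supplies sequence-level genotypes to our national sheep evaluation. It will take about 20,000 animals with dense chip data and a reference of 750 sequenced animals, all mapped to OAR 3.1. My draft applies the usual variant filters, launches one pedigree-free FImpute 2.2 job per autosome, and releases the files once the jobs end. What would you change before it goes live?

I would add one exclusion before launch and one check before release.

Have the pipeline strip chromosome 10 positions from 70 to 74 Mb out of the map and both genotype sets. Ordinary filters leave that segment in, and it can kill the job for the entire chromosome. Without it, the chromosome runs. State in the release notes that it was not imputed.

A clean exit tells you little about regional quality, so build an accuracy track as well. Split the 750 sequenced animals into five batches of 150. Impute each batch from its chip markers alone, with the other 600 as reference. At every variant not on the chip, correlate the result with the sequence calls, then average in 1-Mb tiles that do not overlap. Attach a warning to tiles well short of the rest, say below 0.7, and look closely at the major histocompatibility complex near 25–28 Mb on chromosome 20.

Release those weak tiles with their warnings, and reserve the exclusion list for segments that stop a job.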